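When a drug abolishes a response, whose work has it undone?

C16 inhibits the kinase PKR and can stop stressed cells from gathering RNA into granules. However, the stress signal downstream of PKR persists. The drug also sends RNA-binding proteins out of the nucleus, and these possibly keep the RNA dissolved.

Capsaicin is used to disable sensory nerves around blood vessels. The peptide it releases also curtails nitric oxide production in the vessel lining, so dilation lost from the lining gets counted as neural. In each case, the readout has a second input that the treatment also reaches.

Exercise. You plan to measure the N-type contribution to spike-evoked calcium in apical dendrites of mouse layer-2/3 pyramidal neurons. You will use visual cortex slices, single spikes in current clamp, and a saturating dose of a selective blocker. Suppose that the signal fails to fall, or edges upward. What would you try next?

Solution. Here again, a single treatment is expected to isolate one of several inputs. N-type channels correspond to PKR or the nerves, and spike shape to the overlooked input. In those examples the extra effect exaggerates the target's role, but an opposing effect would conceal it. A longer spike could admit enough calcium through other channels to cover the loss, and you would wrongly dismiss N-type entry.

This can happen in proximal layer-5 dendrites, where N-type block removes BK potassium channel activation, widens the spike and raises calcium. Conversely, ML218 plus NNC 55-0396 can shrink that spike, probably inflating the T-type estimate. Evidence across laboratories is inconsistent, so layer 2/3 needs its own test.

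First image voltage where you imaged calcium, with identical drug delivery, in eight to ten cells. Compare heights, align peaks, and inspect the following 0.5 ms for widening. Next block BK with 1 μM iberiotoxin, add the N-type blocker, and calculate 1 − (both)/(iberiotoxin alone). A reduction appearing only now would support coupling, and estimate the N-type share of entry during the broadened spike.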